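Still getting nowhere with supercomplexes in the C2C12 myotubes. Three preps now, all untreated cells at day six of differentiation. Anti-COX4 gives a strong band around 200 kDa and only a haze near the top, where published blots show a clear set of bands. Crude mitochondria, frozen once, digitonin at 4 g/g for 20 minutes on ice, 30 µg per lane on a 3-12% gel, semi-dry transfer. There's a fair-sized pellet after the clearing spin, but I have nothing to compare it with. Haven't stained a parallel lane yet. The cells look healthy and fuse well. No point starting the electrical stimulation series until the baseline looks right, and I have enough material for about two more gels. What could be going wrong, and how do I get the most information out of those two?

My first suspect is incomplete solubilisation, followed by poor transfer of the largest complexes. The 200 kDa band is free complex IV, normally the dominant form, so COX4 is also an insensitive way to see supercomplexes. Crude myotube mitochondria carry plenty of other membranes and myofibrils, which makes 4 g/g only a starting point and the pellet hard to interpret. One freeze is usually tolerated.

Use the first gel for a titration of one prep at 2, 4, 8 and 12 g/g, with about 50 µg per lane. Dissolve high-purity digitonin at 95 °C and cool it, extract in equal volumes, spin at 20,000 g for 20 minutes at 4 °C, and add G-250 to a quarter of the detergent concentration. Load the series twice, ideally with mouse heart mitochondria as a positive control, and switch to light blue cathode buffer a third of the way down. Stain one half for complex I activity with 0.1 mg/ml NADH and 2.5 mg/ml NBT in Tris at pH 7.4. Blot the other half as usual, then Coomassie stain that gel. Save the pellets and a little of each supernatant for an ordinary SDS blot.

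If the high bands strengthen with more digitonin as COX4 leaves the pellet, extraction was limiting. If they are best at 2 g/g, you were using too much. Sharp activity bands with a hazy blot point to transfer if protein remains in the gel, or to detection if it has left.

On the second gel, run all three preps at the best ratio. Soak it for 10 minutes in transfer buffer with 0.1% SDS, then wet transfer to PVDF overnight at about 30 V in the cold. Remove the dye with methanol and probe for NDUFA9 or NDUFB8 first, then UQCRC2 and COX4.

If heart looks good but the myotubes stay hazy throughout, make fresh mitochondria, add a second 600 to 800 g spin to remove myofibrils, and run them unfrozen.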